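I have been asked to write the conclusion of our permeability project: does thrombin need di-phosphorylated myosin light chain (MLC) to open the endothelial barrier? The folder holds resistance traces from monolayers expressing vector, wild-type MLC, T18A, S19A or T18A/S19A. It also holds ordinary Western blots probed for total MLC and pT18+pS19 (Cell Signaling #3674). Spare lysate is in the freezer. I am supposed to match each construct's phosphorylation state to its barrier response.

A quick match would put S19A in the di-phosphorylated group and credit its leakiness to two phosphates. That mutant has lost one of the two sites, but T18 can still be phosphorylated, and #3674 detects that form on blots. I should therefore expect bands for wild type and S19A, with T18A and the double mutant blank. The antibody's clean behavior on native lysates and stained cells cannot settle what these bands mean.

Before touching the traces, I need phosphate counts. I will rerun the lysates on 10% gels with 30 μM Phos-tag and 60 μM MnCl2, probing parallel blots for total MLC, pS19 and pT18+pS19. The forms carry zero, one and two phosphates from the bottom up, and the S19A signal should occupy the middle position. The vector lane will locate endogenous MLC. On the total-MLC blot, I will divide each form's density by the sum of all three, then compare those fractions with resistance.

Either single mutant can still support barrier disruption, so my loss-of-function argument must rest on T18A/S19A.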